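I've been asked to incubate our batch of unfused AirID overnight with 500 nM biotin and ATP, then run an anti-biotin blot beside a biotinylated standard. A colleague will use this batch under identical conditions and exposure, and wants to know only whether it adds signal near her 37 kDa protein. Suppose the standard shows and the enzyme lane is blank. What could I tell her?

Failed transfer or detection is the obvious worry, but a visible standard would dispose of it.

What gives me pause is drawing a conclusion from a missing signal that takes two things to produce. If either can fail, a blank can't tell me which did. Unfused AirID is such a case: unlike BioID, TurboID or AirID–p53, it carries no detectable label even when active. To establish activity, I would need an AviTag substrate, or a bait fusion and its partner.

But her question is about the signal itself. Whether this batch is inactive or merely doesn't label itself, it contributes the same blank lane.

I'll run the blot as requested, with nothing added. If it comes out that way, I'll report that this batch alone gives no detectable background near 37 kDa under her conditions.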